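A number learned from one group pulls our expectations of every other group towards it. Consider mice, which often bury about half the marbles put in their cage. Drugs meant to ease anxiety are tested by whether they reduce that count. Yet nursing mothers with their pups bury almost none, so an experiment planned on the ordinary baseline has no room to show a decrease.

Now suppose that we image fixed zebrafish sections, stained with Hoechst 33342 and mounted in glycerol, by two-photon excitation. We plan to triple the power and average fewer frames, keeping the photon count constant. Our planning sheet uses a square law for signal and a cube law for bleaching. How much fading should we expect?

The cube law is our ordinary mouse: it describes other subjects. It predicts 27 times faster fading and triple the bleaching per image, and could frighten us away from a useful setting.

I suspect that both figures are too high, because cubic bleaching is no safe default for DNA stains. Fixed, mounted DAPI near 590 nm should fade only 3–9 times faster, with bleaching per image roughly unchanged. Hoechst has a reported exponent of 2, but our preparation needs checking. Record signal and fading on fresh fields at three powers, take both exponents from logarithmic plots, and compare fading per detected photon before choosing.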